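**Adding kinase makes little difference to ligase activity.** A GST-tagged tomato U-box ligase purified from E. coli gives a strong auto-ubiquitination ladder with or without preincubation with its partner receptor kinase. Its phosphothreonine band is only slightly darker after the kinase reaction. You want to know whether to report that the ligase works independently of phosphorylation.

That report could dismiss a modification the ligase depends on, because E. coli kinases may already have phosphorylated and activated it. How often this happens is unknown, so test your batch. Treat it with lambda phosphatase until the phospho-signal stops falling, remove the phosphatase, and rephosphorylate a portion with your kinase and ATP. Compare untreated, mock-treated, dephosphorylated and rephosphorylated samples for phospho-signal per tag signal and for activity at equal input. If both fall and then recover, phosphorylation probably promotes activity. Call it dispensable in this assay only if activity survives verified dephosphorylation.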